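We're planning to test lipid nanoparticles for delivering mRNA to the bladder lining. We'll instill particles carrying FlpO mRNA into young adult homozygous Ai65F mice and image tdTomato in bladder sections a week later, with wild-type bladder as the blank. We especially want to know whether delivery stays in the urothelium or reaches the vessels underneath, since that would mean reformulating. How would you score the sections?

A quick reading would blame your particles for red vessels that may have been red before dosing. Mice of this age and genotype have tdTomato in many bladder vessels without ever receiving Flp. Imaging shows this dependably, though I can't give you a percentage, and a wild-type blank will reveal only autofluorescence.

Add homozygous Ai65F mice of the same age given particles without FlpO mRNA. Process them alongside the treated animals and hold the imaging settings fixed. Score each layer separately, counting as delivery only the labeling that these controls lack.

If vessels are red in both groups, tdTomato cannot tell you whether particles also reached them. Answer that with another assay, such as in situ hybridization for the delivered mRNA soon after dosing. Examine the other layers with it too, since a cell could receive cargo without switching on the reporter.

Treat vascular labeling found only after FlpO delivery as a lead worth pursuing. If the controls share it, don't reformulate on that account unless the independent assay finds cargo in the vessels.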